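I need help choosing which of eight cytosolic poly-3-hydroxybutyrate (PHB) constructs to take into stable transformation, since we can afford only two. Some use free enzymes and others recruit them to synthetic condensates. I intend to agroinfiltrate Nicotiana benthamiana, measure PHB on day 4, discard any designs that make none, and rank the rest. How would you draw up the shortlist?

Rank the designs on day-13 PHB, after re-infiltrating the same leaves on day 5 with their original mixtures. This schedule gives quantifiable polymer with both free and condensate-recruited enzymes. Your day-4 cutoff could discard good candidates, because functioning constructs can be blank that early. The evidence for this is modest, and an early sample will show whether it affects yours. Keep both the delay and the repeat infiltration, as their separate contributions are unknown. Treat all eight designs and the pathway-free controls alike, then advance the two best day-13 producers.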